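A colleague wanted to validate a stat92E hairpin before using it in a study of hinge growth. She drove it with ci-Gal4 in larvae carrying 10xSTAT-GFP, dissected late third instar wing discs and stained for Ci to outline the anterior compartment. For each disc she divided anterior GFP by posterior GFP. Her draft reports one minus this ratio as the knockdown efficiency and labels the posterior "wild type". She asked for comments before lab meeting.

The posterior lacks the hairpin, but its signalling is probably above normal. JAK/STAT restricts expression of its own secreted ligand, Unpaired (Upd), so anterior cells depleted of Stat92E make extra Upd. They cannot respond to it, while their posterior neighbours can. Her numerator falls as her denominator rises, which exaggerates the knockdown.

The most important repair is to image separate driver-only discs of the same age at the same settings. After subtracting background, she should calculate knockdown anterior divided by control anterior, and knockdown posterior divided by control posterior. The first should be below one and the second above one. The size of the rise is not established, so no standard correction can replace these controls.

She should also examine upd by in situ hybridization and check the posterior for reduced mirror and ectopic Nubbin, since the excess can turn notum into wing. For the growth study, dominant-negative Dome is the better inhibitor. Its block may be milder, but it traps Upd and has no comparable effect on neighbours.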